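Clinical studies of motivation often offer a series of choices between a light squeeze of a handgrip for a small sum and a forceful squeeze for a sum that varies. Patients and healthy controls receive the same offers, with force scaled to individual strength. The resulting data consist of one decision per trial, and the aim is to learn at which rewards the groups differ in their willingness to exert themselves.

Count the people in each group who always choose the forceful squeeze, and report the comparison both with and without them. They can be around three times as prevalent among patients. A fraction p of them raises the group's rate from f, the rate among the rest, to p + (1 − p)f. This can create an apparent patient advantage at low reward while obscuring a deficit at high reward. Normally distributed random effects cannot be trusted to absorb them.

Identify them from individual plots, list always-easy responders separately, and compare frequencies using Fisher's exact test. Having declared a primary analysis, fit an identical mixed logistic model to the full and reduced samples. Give group differences and confidence intervals at each reward and for high minus low.

Because exclusion is based on the choices themselves, it necessarily pulls down the group that loses more always-hard members. Conflicting fits therefore call for two conclusions, one about the frequency of inflexibility and one about flexible responders. Findings vary between laboratories, so measure that frequency in your own sample.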